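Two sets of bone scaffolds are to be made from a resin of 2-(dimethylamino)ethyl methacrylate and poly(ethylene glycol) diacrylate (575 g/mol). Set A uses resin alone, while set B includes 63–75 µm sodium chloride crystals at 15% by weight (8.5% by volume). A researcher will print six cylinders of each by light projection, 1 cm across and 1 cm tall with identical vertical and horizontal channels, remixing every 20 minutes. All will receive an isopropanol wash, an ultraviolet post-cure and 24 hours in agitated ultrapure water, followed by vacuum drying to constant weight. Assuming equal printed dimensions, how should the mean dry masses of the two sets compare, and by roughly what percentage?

The balance will register polymer plus any salt left inside. Your loading figures imply that salt is about 1.9 times as dense as the matrix, so set B would be about 8.5% lighter after complete leaching, but about 8% heavier with no leaching at all. Retaining roughly half the salt would make the sets weigh the same, hiding real pores.

Trapped salt deserves thought because 8.5% by volume is well below the loading at which crystals form a connected network. In a water-impermeable resin, most would stay sealed in. Your monomers, however, form a hydrophilic network that swells, so water can reach isolated crystals and ions can leave through the polymer itself. Taking a rough salt permeability of 10⁻⁷ cm²/s for a moderately swollen gel, I estimate that dissolution would advance 1–2 mm from each wetted surface in a day. That should clear most of the salt if the channels leave walls no more than about 2 mm thick. Much thicker walls or a very tight network would need longer.

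Settling is the larger uncertainty in the percentage. Crystals this size can sink millimetres within a minute or so in unthickened resin, so remixing every 20 minutes will not keep the loading uniform. Layers could be enriched or depleted, depending on the printer geometry. This changes how much polymer is displaced, but it cannot make a fully leached cylinder heavier than its salt-free counterpart.

I would expect set B to be lighter, by roughly 8–9% if the prints incorporate the nominal salt loading. The relevant figure is the volume fraction, rather than 15% by weight, because the printed dimensions are equal. If the gap is much smaller, crush and resoak a cylinder from each set. Extra chloride from B would indicate incomplete leaching, while its absence would suggest that less salt was printed in.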